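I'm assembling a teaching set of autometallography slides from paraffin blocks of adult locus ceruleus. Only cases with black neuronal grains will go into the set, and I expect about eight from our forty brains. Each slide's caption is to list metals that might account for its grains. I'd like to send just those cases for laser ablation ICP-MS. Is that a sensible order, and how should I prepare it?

An ablation map shows which elements are detectable in a region, so it supplies candidates for the grains found there. That is just what your captions require.

Selecting by stain causes trouble when the aim is to learn who carries silver, mercury or bismuth, since about half or more of unstained cases map positive in this tissue. Your set contains only stained cases, and nothing found in the other brains would alter a caption.

Cut a section adjacent to each teaching slide, use the stain to locate the nucleus, and have the same side mapped. Request mercury, bismuth and both silver isotopes, with a processing blank and a positive control. List elements that follow the anatomy and exceed the blank, checking that silver has its natural isotope ratio. Call them "candidate metals", since grains can also hold metal below the mapping limit. If a map shows none of the three, keep the slide and write "none detected by mapping".

Send only the stained cases, as you planned.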